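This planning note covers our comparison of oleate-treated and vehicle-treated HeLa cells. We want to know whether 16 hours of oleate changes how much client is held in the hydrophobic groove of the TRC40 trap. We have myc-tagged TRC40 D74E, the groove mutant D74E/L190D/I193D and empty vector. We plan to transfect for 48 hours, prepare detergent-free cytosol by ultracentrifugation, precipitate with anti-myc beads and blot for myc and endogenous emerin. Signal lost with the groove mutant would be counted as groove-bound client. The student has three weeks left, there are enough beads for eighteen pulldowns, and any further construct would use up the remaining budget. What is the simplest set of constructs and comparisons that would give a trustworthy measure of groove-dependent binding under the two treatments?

Three constructs under two treatments in three independent experiments use 3 × 2 × 3 = 18 pulldowns. A fourth construct would cost replication as well as the remaining budget, so it would need to fix a real flaw.

The groove mutant could lose emerin merely because it is less abundant or less soluble, but the myc blot reveals that. It could retain some binding, perhaps by pairing with endogenous TRC40, but that would mainly understate groove dependence. Empty vector shows how much residual signal is bead background. Both proteins carry D74E, so a difference in hydrolysis is an unlikely explanation, and omitting detergent protects the hydrophobic interaction.

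Timing could matter more. If oleate occupies the final 16 hours, the trap has up to 48 − 16 = 32 hours to load beforehand. Assuming steady loading from hour 12 and no release, only 16/36, or 44%, of the client is captured during treatment, so halving capture would lower the total by about 22%. Turnover within a few hours would reveal nearly the full effect. The exchange rate is unknown, so this does not justify a redesign: the assay still measures the amount held, although a null result would not show that capture is unchanged.

Oleate also produces lipid droplets, which float during ultracentrifugation and might carry hydrophobic proteins into the sample. Both controls would experience this carryover, though variable amounts could add noise.

The planned three constructs are therefore the right set. Within each treatment, subtract empty-vector background, divide emerin by recovered myc, and subtract the groove-mutant value from the D74E value. Compare that difference between oleate and vehicle, paired by experiment. Clear groove dependence is likely, but the direction of any oleate effect is uncertain, and three replicates will probably resolve only a substantial change, for emerin specifically.

Two precautions suffice: collect cytosol from beneath the floating lipid, and blot total and cytosolic emerin to check whether its supply has changed.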